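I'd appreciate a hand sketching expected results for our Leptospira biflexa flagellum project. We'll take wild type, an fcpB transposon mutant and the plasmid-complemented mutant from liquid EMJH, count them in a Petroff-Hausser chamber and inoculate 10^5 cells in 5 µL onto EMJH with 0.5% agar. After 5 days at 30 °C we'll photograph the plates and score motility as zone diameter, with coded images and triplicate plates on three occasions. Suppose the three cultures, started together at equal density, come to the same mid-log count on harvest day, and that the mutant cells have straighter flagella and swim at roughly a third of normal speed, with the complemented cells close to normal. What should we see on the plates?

A zone in soft agar expands through growth and swimming together, so a growth defect could masquerade as poor motility. Here the three cultures reach the same mid-log count from the same start, making a difference large enough to explain a much smaller zone unlikely. Chamber counting also avoids the influence of cell shape on optical density.

The agar acts as a mechanical obstacle as well as a support. It would hide the phenotype if it immobilised every strain, but leptospires move well through gels and can enter and spread within 0.5% agar. Straighter flagella deform the cell ends less effectively, and the mesh is unlikely to compensate for that loss of thrust. Tween in EMJH is a surfactant as well as a nutrient, so it may widen the inoculum drop, while albumin binds free fatty acids and protects the cells. Both act equally on all strains. The 5 µL drop leaves a footprint of roughly a few millimetres, setting a minimum diameter that wild-type L. biflexa should comfortably exceed in five days on plates kept moist.

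Without selection, some complemented cells could lose their plasmid. Loss would have to be early and extensive to abolish rescue, however, and cells retaining the plasmid will lead the advancing edge that determines diameter. At most, a modest shortfall is likely.

The plates should show broad, diffuse zones for wild type, distinctly smaller and more compact zones near the inoculation site for the fcpB mutant, and zones close to wild-type size for the complemented strain. This would support a motility defect caused by loss of FcpB. The mutant diameter need not be one third of normal, because it also depends on the starting footprint, growth, reversals and movement through the gel.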